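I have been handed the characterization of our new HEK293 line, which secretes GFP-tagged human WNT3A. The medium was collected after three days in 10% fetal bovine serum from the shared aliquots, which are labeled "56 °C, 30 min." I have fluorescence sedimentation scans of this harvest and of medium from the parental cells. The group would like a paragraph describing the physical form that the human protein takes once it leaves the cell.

A quick write-up would blame any shortage of carrier-bound Wnt on the human protein, when our serum could explain it. Heating at 56 °C weakens serum's ability to form the Wnt3a–afamin complex. I should therefore anticipate a small 7 S peak and mostly high-molecular-weight material. That expectation comes mainly from tagged mouse Wnt3a in L cells, so I need to test it here.

I will condition three media using one serum lot: unheated, heated before culture, and heated with purified afamin added. Each goes into the centrifuge unconcentrated and free of detergent. After fitting c(s) distributions and correcting to water at 20 °C, I will discount the parental background near 4.2 S. Then I will compare area fractions near 7.0 S and from about 9.6 S upward. If afamin restores what heating removed, the serum is implicated.

Even intact afamin should leave around half the signal in large assemblies. I must not call them dead protein, since the mouse assemblies appear to signal and can be dissociated by Wnt-binding proteins such as sFRP2.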